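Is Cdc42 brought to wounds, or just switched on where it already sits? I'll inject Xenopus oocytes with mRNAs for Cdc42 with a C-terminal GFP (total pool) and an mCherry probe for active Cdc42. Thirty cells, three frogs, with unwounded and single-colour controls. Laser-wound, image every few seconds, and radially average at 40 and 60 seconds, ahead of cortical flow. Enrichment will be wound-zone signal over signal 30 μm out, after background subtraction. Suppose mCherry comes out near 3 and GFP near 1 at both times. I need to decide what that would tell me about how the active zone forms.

The two channels report different molecules. The mCherry probe binds any accessible GTP-bound Cdc42, including the oocyte's own, whereas GFP reports only where the fusion protein is. A flat GFP profile speaks for total Cdc42 only if that fusion travels as the native protein does.

A bulky tag or overexpression can blunt enrichment somewhat, but the position of this tag matters far more. Cdc42 ends in a CAAX motif, which must lie at the extreme C-terminus to be geranylgeranylated. Adding GFP after it prevents that modification. Without the lipid, Cdc42 neither anchors properly in membranes nor binds RhoGDI normally, so it loses both the means of residing at the cortex and the main route by which it could be delivered there. This would affect essentially the whole tagged pool, leaving it largely cytosolic.

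Such a protein would give a ratio near 1 if native Cdc42 were activated in place, and also near 1 if native Cdc42 were strongly recruited. Meanwhile, endogenous Cdc42 would form a normal zone and give the mCherry ratio near 3. Single-colour controls, unwounded cells and measuring ahead of cortical flow would not separate these cases.

The result would therefore show that active Cdc42 rises around the wound, but would say nothing about whether Cdc42 is brought there. The experiment needs a construct with a free CAAX end, preferably with GFP in a tolerated internal loop, or an N-terminal fusion validated for this purpose. It should be expressed at low levels and checked for membrane association and RhoGDI binding, with soluble GFP and a membrane marker alongside to account for cytoplasmic signal and membrane accumulation. Early enrichment of that reporter would support recruitment. A flat profile would then favour activation in place, provided the cortical signal is strong enough to reveal a modest increase.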